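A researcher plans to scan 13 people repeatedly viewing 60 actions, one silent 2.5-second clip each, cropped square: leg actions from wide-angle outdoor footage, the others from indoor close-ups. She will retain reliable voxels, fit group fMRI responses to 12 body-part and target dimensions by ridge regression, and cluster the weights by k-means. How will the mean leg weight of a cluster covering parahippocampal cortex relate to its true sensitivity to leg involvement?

I first ask what separates the leg clips from the rest. They show legs in use, but they are also the only wide-angle outdoor views. Parahippocampal cortex responds strongly to scenes and spatial layout, and much less to close-ups dominated by hands, faces or objects. Square cropping equalises the frame's shape while leaving that difference in place.

With one clip per action, I might worry about incidental details generally. A particular actor or movement direction should mostly add scatter across 60 clips, unless it tracks a feature. The setting does track one, and the regression has no term for it. Any extra response to scenery will therefore be credited to legs and to correlated dimensions, such as a space-directed target.

Would her safeguards remove it? The same backgrounds return on every viewing and for all 13 people, so averaging preserves the effect, and the reliability filter actually favours voxels that show it. Held-out clips would share the same association. K-means will then gather scene-responsive voxels into a convincing cluster with an apparent leg preference.

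Ridge shrinkage pulls the other way, so could it compensate? It would have to remove as much as the scenery adds. In this region, I expect the response to scene layout to be considerably larger than any response to leg involvement itself. Shrinking their sum would still leave a prominent leg weight where the true one may be near zero.

So I expect the cluster's mean leg weight to be positive and to overstate its true leg sensitivity, probably substantially. These clips cannot tell her by how much, because setting and effector change together. She should film both leg and non-leg actions in wide outdoor and close indoor views, or hold background and framing constant. Adding scene regressors will help only once some clips break that association.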